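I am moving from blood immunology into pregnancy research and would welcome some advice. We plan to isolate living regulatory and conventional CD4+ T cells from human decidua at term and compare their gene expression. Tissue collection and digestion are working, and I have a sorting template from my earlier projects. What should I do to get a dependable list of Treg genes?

A quick list from your old template could label activation genes as Treg-specific and miss the contribution of CD127-expressing Tregs. In decidua, blood gates lose those Tregs and favour resting conventional cells.

Save CD25/CD127 gating for blood. Add CD26 and take decidual Tregs as CD25-high CD26-low, with no CD127 cutoff. Below a small gap, take all CD25-low/intermediate cells as conventional, including PD-1-high ones, which are likely effectors.

Experience elsewhere is mixed, so first compare both Treg gates for purity and recovery against FOXP3 and Helios in fixed spare digest.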